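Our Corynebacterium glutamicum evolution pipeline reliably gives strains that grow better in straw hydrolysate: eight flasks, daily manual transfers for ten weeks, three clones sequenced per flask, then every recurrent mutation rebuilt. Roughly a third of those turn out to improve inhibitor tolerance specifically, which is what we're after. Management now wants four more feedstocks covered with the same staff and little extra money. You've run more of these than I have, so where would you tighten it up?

I'd cut the rebuilding, since two thirds of it misses your target. Run four shared control lines in inhibitor-free medium with matched sugars, and deprioritize genes that also mutate there, since even a gene hit in every line may reflect adaptation to your transfer routine. Sequence one endpoint population per line at about 100×, group the hydrolysate-specific changes by pathway so scattered hits count together, then rebuild only the top three or four candidates per feedstock.

Before evolving anything, test your existing tolerant strains on all four hydrolysates. The inhibitors overlap, so some may already be covered, and your best strain can found the rest, along with the controls.

Move to six lines per feedstock in deep-well plates with multichannel transfers, using about 0.5 ml and fast shaking, after checking that growth matches your flasks. Raise the hydrolysate concentration as growth improves, and stop when gains plateau. Freeze one batch of each hydrolysate so selection stays consistent.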